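What a compartment contains depends on its outflow as much as its inflow. Groups with different outflows can therefore be ranked in the wrong order.

Take microglia, the brain's immune cells. Amyloid beta makes their mitochondria release cytochrome c, which is commonly measured in the cytosol. Some probably moves on into shed vesicles, at rates that differ between cell lines, so the line releasing more can appear less damaged.

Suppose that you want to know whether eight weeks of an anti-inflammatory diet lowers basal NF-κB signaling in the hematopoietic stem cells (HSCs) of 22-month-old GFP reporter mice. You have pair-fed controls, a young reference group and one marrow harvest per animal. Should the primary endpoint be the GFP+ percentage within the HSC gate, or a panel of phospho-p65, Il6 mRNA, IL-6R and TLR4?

The first option samples one compartment once, so it cannot separate reduced entry from increased escape.

| Role | Microglia | Marrow |
|---|---|---|
| Inflow | Mitochondrial release | Detectable activation |
| Pool measured | Cytosolic cytochrome c | GFP+ HSCs |
| Suspected outflow | Vesicle export | Differentiation |

A diet that kept activated cells from differentiating might raise the percentage and be dismissed as harmful. Unlike vesicles, the departed cells cannot simply be collected from the medium.

Choose the panel. The diet's effect is unknown, but ageing itself can lower the GFP+ percentage while raising signaling, possibly through such exit and through activity too weak to detect.

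- Use fresh cells, measuring phospho-p65 in pooled stem and progenitor cells and the other markers in HSCs.
- Before interpreting GFP, test each group's reporter with eight hours of 200 ng/ml LPS plus 1 µg/ml Pam3CSK4.
- Test fate by growing sorted GFP+ and GFP− HSCs for twelve days, replating equal numbers and comparing secondary colonies.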